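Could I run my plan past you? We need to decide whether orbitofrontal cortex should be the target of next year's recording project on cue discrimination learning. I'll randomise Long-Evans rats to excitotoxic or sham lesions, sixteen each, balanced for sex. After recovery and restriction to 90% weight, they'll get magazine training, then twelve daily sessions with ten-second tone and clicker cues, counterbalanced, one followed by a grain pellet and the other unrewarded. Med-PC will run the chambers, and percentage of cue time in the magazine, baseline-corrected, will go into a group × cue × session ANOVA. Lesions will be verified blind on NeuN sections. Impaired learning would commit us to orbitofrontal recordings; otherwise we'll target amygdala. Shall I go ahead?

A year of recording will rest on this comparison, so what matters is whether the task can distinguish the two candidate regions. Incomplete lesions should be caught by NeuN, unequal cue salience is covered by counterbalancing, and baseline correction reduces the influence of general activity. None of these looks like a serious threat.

The comparison tests only orbitofrontal cortex, with amygdala as a fallback, which is workable provided that the score really reflects learning. Does a rat that expects food have to spend longer in the magazine? It could instead arrive sooner, or dart in and out repeatedly, discriminating well while accumulating little time.

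A lesion can change that manner of responding as well as what is learned. Shorter visits could then mimic a deficit, while an impairment expressed mainly in speed or number of approaches could go unseen. Subtracting baseline or taking a ratio would not help, because neither recovers behaviour that duration never captured. Either branch of your decision is therefore at risk, and the same magazine beam can supply the missing information.

Run the experiment, but record entries and first-entry latency alongside time on every trial, and apply the group × cue × session analysis to all three. Call learning impaired or spared only where they agree. If time falls while the other two show normal discrimination, treat that as probable altered response style rather than grounds for orbitofrontal recordings.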